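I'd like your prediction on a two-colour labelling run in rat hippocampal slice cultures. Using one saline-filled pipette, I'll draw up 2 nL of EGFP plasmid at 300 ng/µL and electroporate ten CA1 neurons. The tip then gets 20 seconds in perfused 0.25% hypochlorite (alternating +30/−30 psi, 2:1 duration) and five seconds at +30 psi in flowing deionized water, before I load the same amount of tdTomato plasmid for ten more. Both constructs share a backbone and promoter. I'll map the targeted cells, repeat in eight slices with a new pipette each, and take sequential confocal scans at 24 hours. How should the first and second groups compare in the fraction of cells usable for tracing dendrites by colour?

The second group differs from the first in having a washed, reused tip and a different fluorophore, so any gap should come from one of those.

The most obvious risk is EGFP plasmid carrying over and making the second group both red and green. However, 2 nL occupies only the end of the taper, and your pressure cycling gives net outflow while repeatedly bringing hypochlorite into the tip. Hypochlorite at 0.25% rapidly damages DNA, and a plasmid needs an intact expression cassette to matter. Any surviving trace then competes with a fresh load at 300 ng/µL. To confuse colour assignment, it would probably need to make up at least several percent of that load, which is unlikely after both flushing and oxidation.

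Residual bleach could instead damage the new plasmid or the neurons. But the 2:1 cycle limits how far it travels inward, and the final positive-pressure step pushes saline out while flowing water rinses the outside. A substantial residue is unlikely, so I would not expect a drop in yield.

Finally, tdTomato matures more slowly than EGFP and is twice its size, which could delay dendritic filling. Its maturation takes on the order of an hour, though, and it is very bright, so it should fill dendrites well enough by 24 hours. Sequential scans with suitable emission windows will separate the two readily.

I expect about the same usable fraction in both groups, with the first green, the second red, and few or no ambiguous double-labelled cells. Losses should mostly be ordinary electroporation failures affecting both groups alike. Your map will let you confirm this by checking second-group cells for appreciable green signal.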